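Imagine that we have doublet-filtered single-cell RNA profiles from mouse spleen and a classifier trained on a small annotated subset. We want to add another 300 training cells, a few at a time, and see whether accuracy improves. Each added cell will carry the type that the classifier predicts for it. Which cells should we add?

You may remember that backing off to moderately uncertain cells does worse than random selection when an annotator labels a few hundred cells from cleaned data. There, you ask about the most uncertain ones. But look at who supplies the answers here. The classifier does, and its uncertain predictions are more often wrong. Adding those would feed its mistakes back into training. So we do the usual thing: rank cells by maximum predicted probability, add the most confident, retrain, and check accuracy against trusted held-out labels.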